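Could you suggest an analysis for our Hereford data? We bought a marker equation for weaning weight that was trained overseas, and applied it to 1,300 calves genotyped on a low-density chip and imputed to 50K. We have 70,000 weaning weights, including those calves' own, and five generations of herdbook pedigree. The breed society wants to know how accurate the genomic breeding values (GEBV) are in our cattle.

Estimate accuracy as the genetic correlation between GEBV and weight, using bivariate REML with pedigree relationships. Above all, estimate a residual variance for the GEBV. Although it is fully heritable in theory, imputation and parentage errors can pull its estimated heritability as low as about 0.4.

Remove any training animals' records, but keep ungenotyped relatives. Fit GEBV = mean + animal + residual first. If heritability is clearly below one, check parentage, sample identity and imputation.

Then fit it jointly with weight = fixed effects + animal + residual, adding maternal genetic and maternal permanent environmental effects if supported. Leave the resulting 3 × 3 genetic matrix unstructured. Estimate both residual variances and, because calves have both observations, their covariance.

Accuracy is cov(a,g)/√[var(a) × var(g)], where a and g are the direct additive effects for weight and GEBV. Report it with GEBV heritability and both standard errors.

Zeroing the GEBV residual should shrink accuracy, while omitting a positive residual covariance should inflate it. These expectations rest on theory, so run the constrained model as a sensitivity check.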